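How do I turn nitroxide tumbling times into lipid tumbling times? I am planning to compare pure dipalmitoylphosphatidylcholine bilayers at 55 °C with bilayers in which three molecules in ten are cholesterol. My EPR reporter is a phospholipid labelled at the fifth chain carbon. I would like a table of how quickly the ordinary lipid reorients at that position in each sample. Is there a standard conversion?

Best answer: No single conversion serves both. In simulations of this bilayer, cholesterol orders that segment but leaves its effective time nearly unchanged, while the reporter's roughly doubles. Labs disagree on this, so test your own case.

Simulate the labelled membrane with and without cholesterol. Track matched axes: the normal to the label's C–N–C plane and to the host's H–C–H plane. Fit each P2 correlation to (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Tabulate order, S, apart from time, wτ1 + (1 − w)τ2. If the two times change by factors differing beyond error, report the slowdown as the reporter's only.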